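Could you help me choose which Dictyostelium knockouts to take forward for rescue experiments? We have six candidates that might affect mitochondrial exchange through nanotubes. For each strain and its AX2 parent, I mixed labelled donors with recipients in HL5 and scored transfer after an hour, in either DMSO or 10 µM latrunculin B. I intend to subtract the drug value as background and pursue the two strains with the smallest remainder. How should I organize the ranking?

Replace the background measurements before you rank anything. At your dose, latrunculin B increases Dictyostelium nanotubes roughly 25-fold, and the induced tubes can contain mitochondria. Microtubules may hold them up despite the loss of F-actin. Your lowest scorers could simply be the strains that respond most strongly to the drug. Latrunculin A also permits tubes, so switching to it will not help.

1. Split each strain among vehicle, 50 µM cytochalasin D, 10 µM latrunculin B and the two drugs together, all at equal DMSO.
2. Incubate for 20–60 minutes at 22 °C, then take live z-stacks without washing.
3. Confirm that latrunculin produces abundant tubes in the parent, and that both cytochalasin conditions have essentially none in every strain. Support for these doses is narrow, and mutants may differ.
4. Calculate each score as transfer in vehicle minus transfer in cytochalasin alone, and rank against the parent over three independent experiments.

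These scores measure cytochalasin-sensitive transfer, which can include effects on engulfment and motility. Film mitochondria crossing tubes before you invest in rescue constructs.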